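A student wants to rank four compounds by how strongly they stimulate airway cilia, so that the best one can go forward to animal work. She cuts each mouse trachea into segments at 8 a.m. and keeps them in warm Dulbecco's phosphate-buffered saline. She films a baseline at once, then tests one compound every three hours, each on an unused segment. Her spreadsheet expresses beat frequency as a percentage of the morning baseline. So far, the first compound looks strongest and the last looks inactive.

**Question 1. Can she trust the ranking?**

No. Each compound is tied to a different tissue age, and cilia slow over hours in this glucose-free bath. A real stimulant tested in the evening could merely bring the frequency back to its morning value and so appear to do nothing.

**Question 2. How should she keep the tissue when she repeats the work?**

She should dissolve 8.77 g NaCl (150 mM), 0.309 g KCl (4.15 mM) and 1.80 g anhydrous D-glucose (10 mM) per liter. Potassium supports the first two hours, and glucose sustains frequency out to twelve. Beating continues without added calcium, magnesium or buffer, although she needs calcium or a buffer if a compound's action depends on extracellular calcium or controlled pH.

She should dissect, hold and film in this solution, keeping the tissue at 37–37.5 °C without added CO₂. Both a dissection in cold plain saline and hours of refrigeration can cost her close to half the beating cells.

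**Question 3. How should she then calculate and check the ranking?**

With glucose, untreated frequency climbs by roughly a third, so the morning baseline would now flatter the late compounds. She should vary the testing order between mice and calculate:

Effect (%) = 100 × (treated frequency ÷ untreated frequency − 1)

Both values must come from the same mouse at the same hour.

She should film one second at about 300 frames per second for frequency, then ten seconds at 30 frames per second to count beating cells and track 1 µm beads. A few survivors can beat normally while moving no fluid. Net bead displacement divided by path length exceeds 0.9 in fresh tissue, whereas about 0.2 indicates Brownian motion.

Evidence for the recipe is thin and covers frequency only. Before ranking anything, she should run a full-length pilot beside L-15 with 10% fetal bovine serum, checking drift, flow, viability and pH.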